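A marine ecologist might assume that a sterilising filter catches every microbe. Many of the smallest slip through, however, so a survey of the cells on the membrane underrates them, and the filtrate must be examined to find them.

Similarly, amine-coated magnetic particles capture fluorinated pollutants from milk extracts but release them in acetone, probably because the attraction is partly hydrophobic. An acetone wash for fat can leave contaminated milk looking clean. In both cases, target escapes into an unexamined fraction.

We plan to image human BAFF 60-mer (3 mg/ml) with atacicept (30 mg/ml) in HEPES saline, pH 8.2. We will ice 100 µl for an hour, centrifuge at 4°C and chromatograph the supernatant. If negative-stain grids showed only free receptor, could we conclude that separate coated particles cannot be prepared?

That inference rests on one fraction, and a selective separation can make something abundant appear absent. The pellet here is the counterpart of the filtrate and the wash, so empty grids could condemn a successful assembly.

The analogies only tell us where to look. It is a particular, unexplained property of this complex that it precipitates almost entirely on ice and dissolves again at room temperature. Before inferring irreversible crosslinking, warm the pellet in the same buffer and run size-exclusion chromatography at room temperature. Keep the early peak off ice and stain it at about 20 µg/ml. Look for particles about 340 Å across, against 220 Å for bare BAFF.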